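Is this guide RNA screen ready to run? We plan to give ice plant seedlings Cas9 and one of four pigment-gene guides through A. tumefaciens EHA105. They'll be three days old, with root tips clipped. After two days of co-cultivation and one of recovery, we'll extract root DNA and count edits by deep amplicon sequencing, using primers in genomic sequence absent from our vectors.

Best answer: Leftover plasmid would be most people's worry, but your primers won't amplify it. My concern is that you look for the effect beside the injury. Injury can encourage gene transfer while expression occurs in a different organ, perhaps because receptiveness belongs to the tissue and the wound only excites the bacteria.

That mechanism is unproven, but with EHA105 these seedlings show reporter staining mainly in cotyledons and none in roots. Cas9 probably follows the same distribution, so your reads would be almost entirely unedited and you could reject four useful guides.

Change the harvest to cotyledons first. Keep the clipping, which raises the transformation rate, and blot and freeze the cotyledons alone after recovery. Include seedlings infected without a guide to measure sequencing error, since edited cells may be scarce even there. Alongside them, stain whole seedlings expressing intron-containing GUS from your Cas9 promoter, which should confirm that you are collecting the right organ.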